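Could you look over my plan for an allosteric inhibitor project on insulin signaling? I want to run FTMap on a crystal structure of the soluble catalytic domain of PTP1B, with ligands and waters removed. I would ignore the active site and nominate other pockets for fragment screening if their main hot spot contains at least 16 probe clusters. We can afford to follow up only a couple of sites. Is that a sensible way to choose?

Yes, use 16 as you propose. The occasion for changing that rule is a search for allosteric pockets inside a G protein-coupled receptor. There, a sizeable minority of real sites score under the threshold, and one shortlists by top-three rank in FTMap or FTSite. Your PTP1B construct is a soluble globular protein, the kind for which the criterion was established. Low scores in receptors give you no reason to relax it.

Submit the cleaned catalytic domain and open the results alongside the original structure. Identify the hot spots belonging to the active site and put them to one side, since you want an allosteric inhibitor. For each remaining pocket, find its most populated hot spot and record the cluster count. Nominate those with 16 or more. A weaker pocket should not be called druggable just because it happens to come second or third in the output.

If more pockets qualify than you can afford to study, begin with the strongest, and take those into your fragment screen.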